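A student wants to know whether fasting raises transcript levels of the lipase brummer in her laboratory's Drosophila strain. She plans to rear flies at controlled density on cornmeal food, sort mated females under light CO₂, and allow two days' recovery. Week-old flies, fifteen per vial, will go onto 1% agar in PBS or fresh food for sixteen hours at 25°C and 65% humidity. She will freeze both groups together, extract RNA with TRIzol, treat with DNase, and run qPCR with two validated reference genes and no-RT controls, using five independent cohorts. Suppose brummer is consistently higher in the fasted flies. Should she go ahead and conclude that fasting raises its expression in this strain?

Sixteen hours has to be long enough to provoke a response but short enough that she is not sampling dying flies. Transcription can respond to food withdrawal within a few hours, while well-fed mated females with water usually survive for roughly two days or more. Her interval should therefore draw down glycogen and engage fat mobilisation well before deaths select an unusual set of survivors.

Could thirst or salt be the real stimulus? A few millilitres of 1% agar hold far more water than fifteen flies, at roughly a milligram each, could use overnight, and little drying should occur at 65% humidity. PBS contributes roughly 150 mM salt, which differs from the food, but it is near the osmotic strength of body fluids and seems unlikely to dominate over this period. Fresh food will likewise not run out for the controls. Two days is ample recovery from light CO₂, and freezing both groups together matches their time of day.

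I also consider whether the RNA pool itself shifts. Ovaries supply much of a mated female's RNA, and fasting slows egg production, so transcripts from other tissues could gain a somewhat larger share. That limits claims about a particular tissue, but her question concerns transcript levels in whole flies, and two validated reference genes are a reasonable basis for that comparison. DNase and no-RT controls cover genomic DNA, while controlled rearing density limits differences in starting fat reserves.

None of these risks looks large enough to justify altering the design, so I would go ahead as planned. If brummer is consistently higher across the five cohorts, I would be quite confident in concluding that a sixteen-hour fast raises its relative transcript level in week-old mated females of this strain.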